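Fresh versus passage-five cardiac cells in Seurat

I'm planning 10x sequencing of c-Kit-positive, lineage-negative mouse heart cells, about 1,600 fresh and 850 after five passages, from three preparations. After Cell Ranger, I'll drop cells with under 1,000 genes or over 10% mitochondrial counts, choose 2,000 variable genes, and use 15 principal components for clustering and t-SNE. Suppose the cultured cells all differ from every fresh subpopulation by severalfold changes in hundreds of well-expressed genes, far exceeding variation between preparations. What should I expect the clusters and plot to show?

Let's follow the signal through the analysis. Hundreds of well-expressed genes changing severalfold will be strongly represented among our 2,000 variable genes. Because they change together across about a third of the cells, they should dominate one of the first principal components, comfortably within our 15. Each cell's nearest neighbours will then come almost entirely from its own condition.

Could preparation effects obscure that? They would have to rival the culture difference, and we have supposed that they are far smaller. Could filtering distort it? The cutoffs may remove some small or mitochondria-rich fresh cells, so we should check losses by sample. But the cultured cells differ from every fresh subpopulation, so losing some cannot erase the separation.

We should expect cultured cells to form their own cluster or clusters, in a t-SNE region distinct from the fresh cells, with little or no mixing. The fresh cells will probably divide into several subpopulations, and the cultured cells may subdivide by cell cycle. The three preparations should broadly overlap within each condition. We should take the size of the difference from the expression data, since gaps and island areas on t-SNE are not quantitative.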